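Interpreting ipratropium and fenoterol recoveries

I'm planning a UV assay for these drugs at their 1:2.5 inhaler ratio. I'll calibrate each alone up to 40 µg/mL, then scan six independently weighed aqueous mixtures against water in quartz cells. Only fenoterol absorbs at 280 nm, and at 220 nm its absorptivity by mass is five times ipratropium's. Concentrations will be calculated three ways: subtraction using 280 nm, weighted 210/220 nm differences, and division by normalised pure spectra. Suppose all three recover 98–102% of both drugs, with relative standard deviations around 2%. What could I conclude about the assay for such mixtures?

At 220 nm, fenoterol has 2.5 times the mass and five times the absorptivity of ipratropium, so its signal is 12.5 times larger. Ipratropium supplies only about 7% of the total. A 1% error in removing fenoterol at that wavelength would therefore become a 12.5% error in ipratropium, and holding ipratropium within 2% requires a correction good to about 0.16%.

That is demanding, but the proposed recoveries test it directly. A correction wrong by even 0.5% would shift ipratropium by about 6%, and comparable random errors would inflate its standard deviation well beyond 2%. Such performance is also physically plausible. Weighing errors in fenoterol are not amplified, since its contribution is measured from the same scan, and the calculations that use 210 nm gain a stronger ipratropium signal. The amplification exists, but the supposed results show that it is adequately controlled.

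Saturation is the other possible limit. As a rough estimate, 12.5 µg/mL fenoterol gives about 0.5 absorbance units at 220 nm, against 0.04 for the accompanying ipratropium. Near 40 µg/mL, the total could reach 1.5 to 2, where stray light may begin to compress readings. Meaningful compression at the tested concentrations would, however, appear as biased ipratropium recovery. The three calculations share scans and calibrations, so their agreement is not fully independent evidence, but each also matches independently weighed amounts, which is the comparison that matters.

It would be reasonable to conclude that all three methods measure both drugs accurately, to within about 2%, and with about 2% repeatability in aqueous 1:2.5 mixtures at the concentrations tested. Fenoterol overlap does not materially distort the ipratropium result under these conditions, and nothing here favours one calculation, so the simplest would serve. Extending the claim to formulated inhalers would require a recovery check with their excipients.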